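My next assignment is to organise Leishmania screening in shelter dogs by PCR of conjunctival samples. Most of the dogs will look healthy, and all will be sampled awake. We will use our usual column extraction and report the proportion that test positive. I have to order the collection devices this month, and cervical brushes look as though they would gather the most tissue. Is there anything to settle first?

I should test that impression before spending the budget. Healthy cats under anaesthesia give about five to six times more conjunctival host DNA, on average, to one type of small flocked swab than to a cervical brush. Awake dogs and our columns could give another answer, but stiffness is evidently a poor basis for choosing.

I will start with a small Copan FLOQSwab and check it against the brush in 8 to 10 healthy dogs. Each dog will get one device per eye, allocated at random, with identical strokes and contact time. After our normal extraction, I will run a canine single-copy gene qPCR and take the Ct difference within each dog, which removes variation between animals. That is enough to spot a gap of roughly 2.5 cycles, though little finer.

This measures dog DNA, so any claim of finding more Leishmania would need a comparison in infected dogs. I will order swabs if their Ct values are clearly lower, and brushes if they clearly outperform and are well tolerated. Otherwise, I will buy whichever the dogs and handlers find easier.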